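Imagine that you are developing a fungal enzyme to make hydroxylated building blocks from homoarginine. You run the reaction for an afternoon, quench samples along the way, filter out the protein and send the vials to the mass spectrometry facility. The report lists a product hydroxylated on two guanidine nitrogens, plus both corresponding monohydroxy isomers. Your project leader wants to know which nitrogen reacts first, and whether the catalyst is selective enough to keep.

A quick verdict of "unselective" could discard a perfectly ordered catalyst, and understate its double oxidation too. Dihydroxyguanidines can lose a hydroxyl spontaneously. If the first one added is the one lost, you get an isomer that the enzyme need never have made. Would a blank without enzyme warn you? It would not, because it has no dihydroxy product to lose.

So first, arrange to have every sample measured soon after quenching and filtration, always at the same interval. Second, give each isomer its own signal. They may elute together, so choose distinguishing MS/MS fragments using standards.

Third, and this is the part to remember, keep the vials. Leave them at room temperature and measure again after some hours, after a day and after a week, using an internal standard so that evaporation and instrument drift cannot fool you. Fourth, see what goes up as the dihydroxy compound goes down. You removed the enzyme, so that increase is nonenzymatic.

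Fifth, put a number on it. Call the calibrated dihydroxy concentration D and, assuming first-order behavior, fit D(t) = D₀exp(−kt). Let f be the amount of an isomer gained divided by the amount of D lost. Decay contributes about f·k·∫D dt, where the integral is the area under D from the start of the reaction to injection. If fresh samples hold clearly more, suspect another source. This is approximate, because the live reaction may have a different decay rate.

Sixth, give the enzyme each isomer separately and see which it converts. Look at the opening minutes too, when a breakdown product should lag behind D.

I should stress that this idea comes from suggestive observations on a single arginine enzyme. Your catalyst could really attack both nitrogens. But if decay accounts for an isomer, draw it downstream with a dashed arrow until independent evidence says otherwise.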